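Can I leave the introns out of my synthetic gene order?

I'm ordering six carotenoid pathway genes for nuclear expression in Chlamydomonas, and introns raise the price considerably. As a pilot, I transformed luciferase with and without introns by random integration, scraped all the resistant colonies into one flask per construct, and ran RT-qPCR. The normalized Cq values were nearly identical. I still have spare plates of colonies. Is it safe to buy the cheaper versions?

Concluding that introns do nothing could leave you with six poorly expressed genes. Scraped transformants are often largely non-expressers, and their pooled RNA may give little more than background whichever construct they carry. Scraping more colonies won't fix that.

The evidence here is modest and reports from different labs conflict, so check your own material. Measure luciferase in both flasks, since it can reveal a gap that RT-qPCR misses, and see how close your Cq values lie to parental and no-reverse-transcriptase controls.

Most importantly, test individual colonies from the spare plates, starting with 160 chosen at random for each construct. Rank them by parent-subtracted luminescence per unit chlorophyll. If few light up, regrow the best five from each set, confirm their activity, and extract DNase-treated RNA from each clone. Subtract reference Cq from transgene Cq, subtract the intronless mean to get ΔΔCq, and calculate 2^(−ΔΔCq).

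That number compares your best lines only. Record the fraction expressing and the flask activities separately, and weigh all three before ordering.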